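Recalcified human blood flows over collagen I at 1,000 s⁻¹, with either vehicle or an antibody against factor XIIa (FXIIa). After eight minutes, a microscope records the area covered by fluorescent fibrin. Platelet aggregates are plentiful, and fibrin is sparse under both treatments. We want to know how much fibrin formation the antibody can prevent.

Let V be vehicle coverage and I be inhibited coverage. The measured effect is Δ = V − I. Since I cannot be negative, Δ ≤ V. Collagen alone produces little fibrin in eight minutes, so even a perfect antibody gives a small Δ.

We therefore need to raise V. Immobilised tissue factor (TF) does this. If it bypassed FXIIa completely, I would equal V and nothing would be gained. Under these conditions, however, a fraction f of the fibrin can remain FXIIa-dependent. Complete blockade gives Δ = fV, so partial dependence on a large baseline can exceed total dependence on a tiny one.

It follows that collagen/TF should be the primary surface. Overlay the downstream member of a pair of collagen spots with about 500 pM TF, titrating until vehicle fibrin accumulates mainly during minutes four to eight. For each donor, report both baselines and calculate:

D = Δ(with TF) − Δ(without TF).

Positive D means more fibrin was prevented on TF, without establishing greater percentage inhibition. Algebra cannot guarantee that f is appreciable, and findings differ among laboratories, so verify it with 40 µg/mL corn trypsin inhibitor added at collection.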